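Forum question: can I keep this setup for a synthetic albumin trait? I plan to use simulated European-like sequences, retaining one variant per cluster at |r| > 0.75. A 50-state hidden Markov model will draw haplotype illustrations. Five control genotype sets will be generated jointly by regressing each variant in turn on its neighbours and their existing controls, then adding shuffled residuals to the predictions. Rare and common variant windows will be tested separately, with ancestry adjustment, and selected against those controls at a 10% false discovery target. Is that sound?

Yes, and the deciding detail is where your controls come from.

Synthetic negative controls like these are called knockoffs. When a 50-state hidden Markov model generates them, separate window tests on thinned, simulated European-like sequences exceed the false discovery target for both rare and common variants. Someone relying on that generator should simulate traits on their genotypes, then report the measured rate or change generator and recheck if it is too high.

Your Markov model only draws pictures. Your controls are five sets of sequential regression knockoffs, which hold the target for both variant classes in the very setting you describe. The standard procedure therefore applies.

1. Thin at |r| > 0.75 as intended. Save the cluster memberships, because a discarded variant can be causal and each hit points to its whole cluster.
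2. For each variant, choose its most correlated neighbours within 100 kb, requiring |r| > 0.05. With n people, use at most n^(1/3) of them.
3. Work through the variants in order, regressing each on those neighbours and any knockoffs they already have. Add permuted residuals to the fitted values, producing all five sets jointly.
4. Give the real window and its five knockoffs the same test, and convert each p-value to T = −log10(p). Include the top 10 ancestry principal components, as knockoffs alone leave some confounding by ancestry.
5. Call the highest of the six scores the winner. Its margin is that score minus the median of the other five.
6. For a candidate cutoff t, let R count real winners and K count knockoff winners with margins of at least t. Find the smallest t for which (1 + K)/(5 × max(1, R)) ≤ 0.10, and select the real winners reaching it. If no cutoff qualifies, select nothing.

Keep your setup and run the albumin scan as planned.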